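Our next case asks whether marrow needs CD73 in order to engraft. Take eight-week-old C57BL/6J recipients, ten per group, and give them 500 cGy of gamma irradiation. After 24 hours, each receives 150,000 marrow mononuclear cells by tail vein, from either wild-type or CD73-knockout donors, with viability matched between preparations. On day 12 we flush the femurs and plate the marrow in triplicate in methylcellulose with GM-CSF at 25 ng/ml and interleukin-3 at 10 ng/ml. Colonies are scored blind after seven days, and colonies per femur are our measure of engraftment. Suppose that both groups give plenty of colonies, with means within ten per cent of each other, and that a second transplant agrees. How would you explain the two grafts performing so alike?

Let's start by asking whose cells make these colonies. We flush a femur and count everything that responds to GM-CSF and interleukin-3, with nothing to distinguish donor from recipient. That works if irradiation has removed the host's progenitors, but 500 cGy is sublethal for C57BL/6J mice. They recover without a transplant, and by day 12 their marrow is regenerating.

Could that background be large enough to hide a defect? Let's put rough numbers on it. A mouse has a few hundred million marrow cells, and perhaps 0.5 to 1% of its primitive progenitors survive this dose. That leaves the regenerative equivalent of one to three million marrow cells already in place. We inject 150,000, of which only a fraction reach the marrow. Even allowing for lingering damage in the survivors and some enrichment in our mononuclear preparation, the host probably outweighs the graft severalfold or more. If donors supply a tenth of the colonies, complete failure of the knockout graft lowers our count by only ten per cent. A second transplant would reproduce the same background.

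We might instead suggest that CD73 is dispensable, or that host CD73 supplies enough adenosine to compensate. Either could be true, but we need neither to explain these counts.

So the likeliest explanation is that both groups are mostly showing us the recipients' own recovery, and we haven't established that the grafts performed alike. We should add irradiated mice given no cells, which I'd expect to yield plenty of colonies too. To test CD73, we should use CD45.1 recipients with our CD45.2 donors and measure donor-derived cells and colonies, ideally after lethal conditioning of roughly 1,000 to 1,100 cGy in split doses with marked support marrow. Following chimerism for 16 weeks would then address durable engraftment.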